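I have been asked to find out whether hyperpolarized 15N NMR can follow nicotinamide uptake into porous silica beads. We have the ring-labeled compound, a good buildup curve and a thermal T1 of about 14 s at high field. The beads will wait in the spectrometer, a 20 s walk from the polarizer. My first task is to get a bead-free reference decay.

My decay curve will come from magnetization that has already crossed the room, where neutral nicotinamide relaxes in seconds, whatever its high-field T1. I'll therefore carry it in plain H2O, brought to pH 12–13 with NaOH, without a magnet or protective agent. Merely clearing the pKa isn't enough, since lifetime still grows well beyond pH 9. D2O wouldn't save a neutral shot and may cost T1 and polarization in an alkaline one. Silica dislikes base, so I'll neutralize at the spectrometer. Others report mixed results, so I'll first compare pH 7 and 13 myself.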